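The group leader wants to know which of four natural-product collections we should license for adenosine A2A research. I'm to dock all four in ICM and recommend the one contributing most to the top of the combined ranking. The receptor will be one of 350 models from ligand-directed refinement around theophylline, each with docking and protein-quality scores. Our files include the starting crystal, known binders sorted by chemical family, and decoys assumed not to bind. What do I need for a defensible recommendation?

The easy route would be to grab the model with the most crystal-like theophylline and start counting hits. But every count will inherit that pocket's preferences. Refinement changes which chemical families a pocket favors, and with A2A in ICM some crystal-like models screen worse than the starting crystal while some with other poses screen better. I could end up recommending a collection because a poor pocket happens to like it. The receptor choice has to come first.

I'll normalize the two scores, give them equal weight and cut the list to 25. For each survivor I'll record hydrophobic, aromatic, ionic and hydrogen-bond contacts against residue number. The distance between two models will be one minus their shared contacts divided by all distinct contacts in the pair, and I'll form clusters at about 0.6.

Next I'll dock our binders and decoys into the highest scorer of every cluster, even one-model clusters, saving the best of three attempts per compound. The crystal goes through too, or I'd never notice a refinement that lost ground. If the queue allows, I'll add the other members of small clusters, as the leader isn't always best. Working this way usually yields something better than the crystal, and it beats going by scores alone.

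I need overall binder recovery, plus recovery of each family at 1%, 5% and 10% of the list. The breakdown matters for this purchase because a pocket that misses a family would undersell a collection rich in it.

I can't assume all this beats simple pose filtering, so that gets a fair contest. I'll divide binders and decoys in half at the outset. One half picks the best of three crystal-like models and the best of three cluster leaders that fail the filter. The second half compares both with the crystal, using bootstrap resampling for noise.

If the crystal wins, I use it. Otherwise, a passing model that wins or ties gets the job, while a rejected model winning beyond noise sends me to the cluster leaders. Then I'll dock the four collections into the chosen structure and recommend from that ranking.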